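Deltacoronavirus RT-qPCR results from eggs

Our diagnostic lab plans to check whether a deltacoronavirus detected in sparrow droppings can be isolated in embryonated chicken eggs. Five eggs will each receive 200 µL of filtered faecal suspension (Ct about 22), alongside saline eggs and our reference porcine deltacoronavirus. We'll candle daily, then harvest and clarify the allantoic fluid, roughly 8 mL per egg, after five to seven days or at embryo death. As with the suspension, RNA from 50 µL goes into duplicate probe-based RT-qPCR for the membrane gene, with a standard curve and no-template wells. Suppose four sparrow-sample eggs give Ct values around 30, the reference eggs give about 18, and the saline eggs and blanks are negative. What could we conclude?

The negative saline eggs and blanks argue against contamination, so the sparrow-sample eggs probably do contain deltacoronavirus RNA. However, RT-qPCR also detects the RNA you injected, so the question is whether there is more at harvest than went in.

Putting 200 µL into roughly 8 mL is a 40-fold dilution, which adds about 5.3 cycles at good amplification efficiency. Because you test the same volume of suspension and allantoic fluid, an inoculum at Ct 22 would read about Ct 27 to 28 with no replication at all. Ct 30 is roughly sixfold less RNA than that, which is easily explained by decay or uptake into tissue over several days. Four similar values also fit four eggs receiving the same dose.

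The reference eggs at Ct 18 support the system's ability to grow the porcine virus, provided they exceed their own diluted input, but say nothing about the sparrow virus. Embryo deaths would not settle it either, since faecal filtrates can contain other agents or toxic material.

Low-level replication remains possible. To detect it, compare total copies with eggs harvested just after inoculation and eggs given inactivated suspension, and look for a clear rise over input or viral antigen within embryo tissues.

You could conclude only that viral RNA was still detectable in four eggs, at levels that leftover inoculum fully explains. Isolation has not been demonstrated.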